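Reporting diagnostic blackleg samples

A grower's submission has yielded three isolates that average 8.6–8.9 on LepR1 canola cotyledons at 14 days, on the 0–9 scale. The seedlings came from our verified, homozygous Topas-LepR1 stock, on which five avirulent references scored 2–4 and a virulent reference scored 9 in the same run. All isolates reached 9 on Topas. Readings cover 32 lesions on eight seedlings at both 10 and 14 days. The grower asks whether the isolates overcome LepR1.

High scores can mislead when a line's background expresses its resistance gene weakly, as can happen in Westar-derived material. Here the gene is in Topas and clearly restricts five different avirulent references, so read the scores at face value.

1. Accept the inoculation. Every isolate exceeded 8 on the parent, which shows that the inoculum could cause full disease.
2. Take the cutoffs from this run's references. Their resistant and susceptible reactions are well separated, so the line distinguishes the two classes.
3. Look over the individual lesion scores from both dates as usual, because a mean can conceal an odd seedling or an entry error.
4. Report all three isolates as virulent on LepR1. Their disease on the differential is practically equal to that on the parent.
5. Close the test without sowing another host line. A clear result on a validated differential is sufficient, and repeating it would only delay the answer.
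6. State that the finding concerns these isolates on cotyledons, because the assay does not measure how the crop will perform in the field.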